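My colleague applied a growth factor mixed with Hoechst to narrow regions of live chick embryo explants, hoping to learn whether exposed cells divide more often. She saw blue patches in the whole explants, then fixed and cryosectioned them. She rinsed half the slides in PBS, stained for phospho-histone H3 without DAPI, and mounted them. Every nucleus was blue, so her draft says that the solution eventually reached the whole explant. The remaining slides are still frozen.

That conclusion is premature. Hoechst can remain localized through fixation and cutting, then spread to all nuclei once buffer touches the section. Leaving out DAPI offers no protection.

She should warm the remaining slides sealed with desiccant, air-dry them in darkness, and photograph them dry, without mountant or coverslip. She can then immunostain, align the images by tissue landmarks, and take the exposed regions from the dry photographs alone. Because the evidence for spreading is qualitative and comes from tumor slices, she should also photograph one spare section dry and then wet.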